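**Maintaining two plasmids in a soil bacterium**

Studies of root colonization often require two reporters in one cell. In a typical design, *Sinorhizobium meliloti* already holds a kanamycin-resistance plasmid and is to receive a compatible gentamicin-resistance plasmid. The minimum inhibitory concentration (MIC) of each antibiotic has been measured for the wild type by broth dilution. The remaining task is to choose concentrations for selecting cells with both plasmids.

Wild-type values may mislead, because a resident marker can partly protect against a second drug. In *Borrelia burgdorferi*, the PflgB-aphI kanamycin cassette can raise the gentamicin MIC roughly fourfold, so selection requires at least 80 µg/mL instead of 40. Neither that effect nor those doses can be assumed in another species. Before introducing the plasmid, test twofold gentamicin dilutions in the selection medium against the kanamycin-marked parent, the wild type, and a gentamicin-marked control. Choose a dose at or above the marked parent's MIC and well below the resistant control's.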